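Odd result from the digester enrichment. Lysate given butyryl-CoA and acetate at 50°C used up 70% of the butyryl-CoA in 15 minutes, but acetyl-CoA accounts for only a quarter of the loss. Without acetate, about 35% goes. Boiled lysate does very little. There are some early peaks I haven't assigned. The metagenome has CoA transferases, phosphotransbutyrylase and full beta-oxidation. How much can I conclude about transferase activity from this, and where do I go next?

Your result suggests transferase activity but doesn't establish it. Acetate adds 35 percentage points of loss, while acetyl-CoA accounts for about 18. Phosphotransbutyrylase plus butyrate kinase, acetate kinase and phosphotransacetylase could mimic this using carried-over phosphate and nucleotides.

Desalt the lysate and repeat in phosphate-free buffer, with and without acetate, sampling over the first five minutes. Acetyl-CoA formation matching the extra butyryl-CoA loss would be good evidence for a transferase. Add phosphate back separately to reveal phosphotransbutyrylase, and incubate acetyl-CoA alone with lysate to measure its breakdown. At 50°C it may hydrolyze as it forms, making you underestimate activity. Your added acetate would hide the released acid, so follow free CoA.

For the early peaks, run free CoA first, then 3-hydroxybutyryl-CoA and acetoacetyl-CoA to check for beta-oxidation. If the balance stays unclear, try the reverse reaction with acetyl-CoA and butyrate.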